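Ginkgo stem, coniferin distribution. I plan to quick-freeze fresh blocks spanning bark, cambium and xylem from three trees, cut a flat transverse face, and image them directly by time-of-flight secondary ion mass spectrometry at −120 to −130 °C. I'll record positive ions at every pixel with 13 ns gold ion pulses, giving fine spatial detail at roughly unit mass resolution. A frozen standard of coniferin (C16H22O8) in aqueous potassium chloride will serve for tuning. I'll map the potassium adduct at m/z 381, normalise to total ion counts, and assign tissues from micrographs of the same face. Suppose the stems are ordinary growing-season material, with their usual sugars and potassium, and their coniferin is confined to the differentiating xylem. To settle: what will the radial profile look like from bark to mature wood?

Let's start with what can land at m/z 381. Coniferin, C16H22O8, weighs 342.131, so its potassium adduct sits at 381.095. But we also have sucrose, C12H22O11, at 342.116, which readily picks up potassium and appears at 381.079. Separating them takes a resolving power of about 25,000, and we have a few hundred. They will be one peak, and our standard won't warn us because it contains no sugar.

Is there enough sucrose to matter? We could ignore it if it gave only a few percent of the coniferin signal. But growing-season phloem sap carries roughly hundreds of millimolar sucrose, and the surrounding living bark and cambium plausibly hold tens of millimolar. That rivals or exceeds the likely coniferin concentration, and freezing keeps it in place. Even if sucrose ionised several times less efficiently, we would see it clearly.

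We should also ask whether potassium itself shapes the map. It is plentiful in living cells and scarcer in mature wood, so adduct yield will vary across the face. Normalising to total ions won't fully correct that, and it cannot separate the two compounds. This probably changes relative heights, while sucrose adds signal in tissues with no coniferin at all.

So, moving inward, we should expect little signal in the dead outer bark, then a broad, strong band through the inner bark and cambium, probably highest around the conducting phloem. It will continue into the differentiating xylem, where coniferin adds a shoulder or second peak, and fall in mature wood, with some remaining in the rays. The map would wrongly suggest coniferin in phloem and cambium. To locate it properly, we should run frozen sucrose and coniferin standards with potassium, test an aromatic fragment such as the coniferyl alcohol ion at m/z 180 for specificity, and confirm that map by chromatography of serial tangential sections.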